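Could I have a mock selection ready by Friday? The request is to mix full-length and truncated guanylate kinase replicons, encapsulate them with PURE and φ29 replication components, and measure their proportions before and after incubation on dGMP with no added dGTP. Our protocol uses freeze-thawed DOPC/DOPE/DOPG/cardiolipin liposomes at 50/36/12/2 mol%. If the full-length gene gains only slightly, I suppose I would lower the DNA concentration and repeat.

Before settling on dilution, I should separate two ways the truncated gene could get copied. It could land in a vesicle with an active gene, and dilution does reduce that. It could also benefit from producers in other vesicles. With our membrane that second effect is substantial, even when the genotypes are encapsulated separately. Probably a nucleotide leaks across despite its charge, though fusion or transient rupture might share contents too. I could keep diluting and still have a weakened selection.

The main change, then, is 30 mol% cholesterol. It gives about a twofold improvement in the active-to-inactive amplification ratio when separately made liposomes are combined 1:1. I shouldn't promise that factor for premixed DNA, but the active template does amplify preferentially in these membranes when both DNAs are loaded from one mixture.

Here is my order of work.

1. I'll combine DOPC, DOPE, DOPG, cardiolipin and cholesterol at 35, 25, 8.5, 1.5 and 30 mol%.

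2. I'll coat and dry the beads just ahead of the run. Making them Monday for Friday is a bad shortcut, because over two days at −20 °C can compromise the reaction with this mix.

3. I'll swell the liposomes in the reaction containing both DNAs and dGMP, keeping the DNA dilute to limit co-encapsulation, and freeze-thaw as usual.

4. I'll keep DNase outside the vesicles and take samples at the beginning and end of incubation.

5. I'll quantify each replicon by specific qPCR, calculate its end-to-start ratio, and divide the full-length value by the truncated value.

Some rise in truncated DNA is expected, since cholesterol only partly reconnects the gene with its benefit. Likewise, a win for the full-length gene won't mean that sharing has stopped. Friday's run goes ahead with newly coated cholesterol beads.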